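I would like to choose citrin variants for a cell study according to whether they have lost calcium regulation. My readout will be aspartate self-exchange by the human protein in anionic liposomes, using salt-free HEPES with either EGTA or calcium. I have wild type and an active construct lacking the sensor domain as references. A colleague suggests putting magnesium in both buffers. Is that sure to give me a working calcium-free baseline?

Yes. For citrin aspartate self-exchange, magnesium gives full transport without calcium and removes the false activation. Only the amount needed remains unestablished.

Without it, EGTA can shut transport down, and calcium brings it back even in sensor-free protein. A variant with a ruined sensor could therefore score as normally regulated.

Prepare the liposomes with 5 mM EGTA and 3 mM MgCl₂. Measure exchange in 20 mM HEPES, pH 7.4, with 5 mM EGTA, starting at about 1.5 mM free magnesium. Give one set 1 mM free calcium, roughly 6 mM total, and the other none. Allow for EGTA binding so that free magnesium and pH agree between sets.

Test your two references first, and expect wild type's apparent activation to disappear. If some remains, increase magnesium. Only a persistent response that your active truncation lacks counts as sensor regulation.

If wild type transports equally well in both buffers, this assay shows no regulation for a variant to lose. In that case, choose your variants on another basis, such as transport rate.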